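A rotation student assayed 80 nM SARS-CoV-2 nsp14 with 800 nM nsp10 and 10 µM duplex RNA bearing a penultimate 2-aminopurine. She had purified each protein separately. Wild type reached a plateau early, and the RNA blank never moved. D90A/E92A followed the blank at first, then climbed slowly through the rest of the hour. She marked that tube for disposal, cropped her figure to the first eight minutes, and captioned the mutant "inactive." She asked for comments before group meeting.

She should keep the tube and restore the full hour. Her reporter is released by the second excision, so weak catalysis could produce just this delayed climb, which cropping conceals. D90A/E92A cannot be assumed dead. Some labs detect no activity, but the evidence conflicts, and her preparation needs its own test.

The next plate should contain substrate with 80 nM mutant alone, with 800 nM nsp10 alone, and with both, beside the blank and wild type with and without nsp10. If either single protein climbs about as fast as the mutant mixture, contamination is likely. If only the mixture climbs, nsp10-dependent catalysis is supported, though wild-type carryover is still possible.

She should subtract the blank, divide by the difference between equimolar free reporter and the blank, and compare lags and later linear slopes per unit enzyme. A FRET or gel assay of the same tube would provide a second readout. For now, the caption should say that a rise of unconfirmed origin was detected, and give the conditions and detection limit.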